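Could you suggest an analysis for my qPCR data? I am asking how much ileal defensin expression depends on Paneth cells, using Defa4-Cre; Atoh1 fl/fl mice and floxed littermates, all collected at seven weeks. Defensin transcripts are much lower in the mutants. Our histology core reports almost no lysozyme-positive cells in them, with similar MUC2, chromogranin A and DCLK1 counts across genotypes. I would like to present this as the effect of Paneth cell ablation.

These data arise because Cre removes Atoh1 in the Paneth lineage, and defensin transcripts disappear with the cells that make them. At roughly six months or older, this cross can also lose other small intestinal secretory cells while sparing the colon, which would complicate your description. Your mice were seven weeks old, however, and their other lineages are intact.

Proceed as planned. Normalize to stable reference genes, compare delta Ct values between genotypes with each mouse as one replicate, and report the decrease as a consequence of Paneth cell ablation.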